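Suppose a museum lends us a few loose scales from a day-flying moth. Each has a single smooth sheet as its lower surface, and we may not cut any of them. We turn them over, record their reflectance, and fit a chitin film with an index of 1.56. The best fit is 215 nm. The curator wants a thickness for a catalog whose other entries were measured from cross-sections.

Our provisional entry should be 190–195 nm, labeled as an optical estimate. Why subtract from a good fit? In butterflies, lamina peaks and troughs tend to sit 40–80 nm redder than sectioned thickness predicts. The fitting program absorbs that shift by adding 20–25 nm of chitin, and the curve still looks convincing.

You might blame the sections, but a five-degree tilt conceals only about a nanometer, and deducting the metal coat pushes the numbers further apart. The real cause remains open.

Now, this is a moth. The correction comes chiefly from nymphalid butterflies on one instrument, and experience elsewhere is mixed, so we must check it. Obtain expendable scales from related moths, spanning several thicknesses. Record their underside spectra, then section them and measure edge-on, taking at least twelve readings over three scales per sample and separating cover from ground scales. Average fitted thickness minus sectioned thickness, and test that offset on specimens you held back. If it holds, subtract it from 215 and give the curator that value.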